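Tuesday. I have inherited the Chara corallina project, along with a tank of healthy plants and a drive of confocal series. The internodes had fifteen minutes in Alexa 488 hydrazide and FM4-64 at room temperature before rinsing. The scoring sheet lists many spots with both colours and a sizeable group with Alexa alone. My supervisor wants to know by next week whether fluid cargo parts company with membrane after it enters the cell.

Before I say the dyes separated, I need to know that they went in together. Each has to cross the wall, which may hold them back differently by size and charge. A vesicle formed before enough FM4-64 arrived would look just like a sorted one. Rescoring won't distinguish them, and a briefer pulse is unlikely to help, since Alexa needs about ten minutes plus washing.

So the essential thing is to stop uptake with cold until both dyes are in place. Adding either one only at warming would bring the problem back.

Today I'll make chloroplast-free windows, giving a patch about 200 by 150 µm three minutes of intense blue light. The cells then need at least a day.

On Thursday I'll chill them for ten minutes in artificial fresh water, then give them 45 minutes on ice in 2 mM Alexa mixed with 10 µM FM4-64. Much less Alexa would be hard to see, and much more would brighten the wall too much. I'll wash in ice-cold dye-free medium, trying ten minutes first, and image one cell straight away. Some wall glow is fine, but there must be no cytoplasmic puncta.

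The rest get about 40 minutes at room temperature, as does a warm-loaded set. I'll image the streaming endoplasm through the windows, fast enough that particles line up between channels. My score per cell is double-labelled puncta divided by all Alexa-positive puncta. Pearson's coefficient gets its own column, since it can be modest even when almost every spot has both dyes.

If the Alexa-only group mostly vanishes, I'll report a probable staining or detection effect. If it stays, I'll load longer until overlap levels off and check detection limits before suggesting sorting. The support for the wall explanation is slim, and my treatments differ in duration as well as temperature, so I won't claim a mechanism.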